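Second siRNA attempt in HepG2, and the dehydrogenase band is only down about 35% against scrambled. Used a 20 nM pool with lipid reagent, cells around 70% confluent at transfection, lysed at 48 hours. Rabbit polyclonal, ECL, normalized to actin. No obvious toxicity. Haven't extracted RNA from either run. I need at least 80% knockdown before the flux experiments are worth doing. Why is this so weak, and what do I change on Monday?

My best bet is that 48 hours is too early. Many metabolic dehydrogenases have half-lives of days, so the protein can linger well after its mRNA has gone. Next most likely is poor delivery, since HepG2 cells clump and transfect unevenly at 70% confluence. After that come a weak pool and a blot that understates the knockdown. Measuring the mRNA is the quickest way to narrow it down.

On Monday, reverse transfect a good single-cell suspension, seeding for 30 to 40% confluence. Stay at 20 nM and use an siRNA-specific lipid such as RNAiMAX, at about 5 to 7.5 µl per well of a six-well plate. Include scrambled and a validated positive control siRNA. Collect RNA at 48 hours and protein at 72 and 96 hours. Also set up spare wells to transfect again on day 3 and harvest on day 6, which could save you a week.

If target mRNA is down 80% or more, the siRNA works and you need the longer or double transfection. If both the target and positive control are knocked down poorly, delivery is the problem, so titrate the lipid or switch to electroporation. If only the control works, test three or four individual siRNAs against exons shared by the expressed isoforms.

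If the mRNA stays low but the band persists at day 6, check the blot. A polyclonal may also detect a related dehydrogenase of similar size, so try a knockout-validated antibody. Load 100, 50, 25 and 12.5% of your scrambled lysate alongside, because ECL and actin saturate easily and this shows what 80% knockdown should look like.

Should you still fall short, move to inducible lentiviral shRNA or a CRISPR knockout pool, both of which suit stable proteins better. Whichever works, confirm knockdown in parallel wells on the day of the flux experiment, ideally with an activity assay, since a little residual enzyme can carry substantial flux.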